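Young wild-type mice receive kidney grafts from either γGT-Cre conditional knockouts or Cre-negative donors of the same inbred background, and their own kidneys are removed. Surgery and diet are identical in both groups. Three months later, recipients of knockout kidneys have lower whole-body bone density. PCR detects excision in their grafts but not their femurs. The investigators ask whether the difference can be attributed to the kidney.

**1. Start by establishing where Cre could have acted. Which tissues carry it?**

Only the graft does, because the recipients are wild type.

**2. When would a negative femur be insufficient?**

It falls short in mice that inherit γGT-Cre, which can recombine in spine while sparing long bone. Those animals need separate spinal PCR and examination for vertebral and tail malformations. These recipients' spines developed without Cre or a floxed allele.

**3. How should the analysis proceed?**

Compare whole-body density between groups as usual and attribute the difference to the graft. No spinal excision test is needed.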